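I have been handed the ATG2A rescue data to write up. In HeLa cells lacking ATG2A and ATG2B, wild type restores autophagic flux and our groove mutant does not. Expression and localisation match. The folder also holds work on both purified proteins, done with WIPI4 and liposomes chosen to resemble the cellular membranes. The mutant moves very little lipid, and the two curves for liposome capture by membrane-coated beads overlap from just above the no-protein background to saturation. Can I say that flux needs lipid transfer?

Most people would start by reading the failed rescue as a need for transfer. That overreaches when a mutant might also tether membranes poorly, which normal expression and localisation cannot exclude. Do I have that problem? The capture curves measure tethering for this exact mutant under relevant conditions, and they match wild type even below saturation, where a defect would show. Tethering is intact, so the usual reading stands without another experiment or a caveat. I will write: "These data support a requirement for lipid transfer by ATG2A in autophagic flux."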